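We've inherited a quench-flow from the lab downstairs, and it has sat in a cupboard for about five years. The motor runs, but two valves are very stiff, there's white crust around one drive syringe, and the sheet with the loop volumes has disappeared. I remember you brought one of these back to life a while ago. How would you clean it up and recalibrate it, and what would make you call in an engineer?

It probably just needs dried buffer dissolving and some new seals. Get the manual, ask downstairs what last went through it (especially radiolabel), and leave the motor off, since driving against a blockage can crack a syringe.

Soak the crust and valves in warm water until they move without force. Remove and wash the syringes, inspect the barrels, and replace the seal on the crusted one, which has probably leaked. Flush every path by hand with water, 20% ethanol and water again. Then check for leaks under drive, including the water jacket.

To recover the volumes, fill each loop with dye of known absorbance, flush it into a tared tube, and calculate from the final mass and absorbance, in triplicate. Weigh the water delivered per push to check the drive. In continuous flow, reaction time is loop volume divided by total flow rate. Verify this using alkaline hydrolysis of 2,4-dinitrophenyl acetate, quenched with acid. All loops should fall on one exponential, with a rate proportional to hydroxide concentration.

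Call an engineer if the valves stay seized after overnight soaking, leaks survive new seals, or the drive stalls or delivers erratically. Before resetting anything, look in the controller, as the old volumes may still be stored there.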